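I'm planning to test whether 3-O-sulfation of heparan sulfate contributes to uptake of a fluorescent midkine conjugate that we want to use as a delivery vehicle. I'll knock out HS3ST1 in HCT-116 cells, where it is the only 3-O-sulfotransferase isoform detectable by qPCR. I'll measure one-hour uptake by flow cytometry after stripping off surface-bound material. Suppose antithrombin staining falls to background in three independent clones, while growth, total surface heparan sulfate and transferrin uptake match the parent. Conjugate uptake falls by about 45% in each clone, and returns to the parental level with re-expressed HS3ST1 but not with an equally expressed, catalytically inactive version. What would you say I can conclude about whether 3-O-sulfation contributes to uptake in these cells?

Three independent knockout clones lose antithrombin staining and about 45% of their conjugate uptake. Active HS3ST1 restores uptake, while an equally expressed inactive version does not. The natural reading is that 3-O-sulfation contributes, so I ask what could leave that wrong after such a well-controlled experiment.

The likeliest culprit would be a broader change in the cells that happened to accompany the knockout. But clonal variation or off-target editing should not recur at the same size three times and then reverse with the enzyme. A noncatalytic role for the protein is hard to square with the failed mutant rescue. Normal growth and surface heparan sulfate argue against sick cells or fewer chains, and normal transferrin uptake argues against a general endocytic defect, although it only reports on the clathrin route.

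I also wonder whether the cytometer could be counting conjugate stuck to the outside, making a binding difference look like uptake. Surface material has been stripped, however, and stripping would have to fail badly for the remainder to explain nearly half the signal. Nothing here suggests that it did.

Another isoform below the qPCR detection limit might make 3-O-sulfated sites that antithrombin does not recognise. That would lead me to underestimate the contribution, and could not create the observed loss. Likewise, the remaining 55% is unsurprising, because midkine is strongly basic and can probably enter through other sulfated sites or receptors.

What stays open is the mechanism. The conjugate might bind the modified sequence directly, or the modification might assist a later step. The result also concerns the conjugate, whose label could make it behave differently from native midkine. Neither limit touches the question being asked.

Given those results, I would conclude that HS3ST1-dependent 3-O-sulfation contributes substantially to uptake of this conjugate in HCT-116 cells, with its loss reducing one-hour uptake by about 45% under these conditions. I am very confident in that reading and would not ask for another control before stating it.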